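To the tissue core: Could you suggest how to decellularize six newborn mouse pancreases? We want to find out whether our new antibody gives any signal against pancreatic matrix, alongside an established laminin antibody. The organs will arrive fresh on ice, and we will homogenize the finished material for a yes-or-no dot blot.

Reply: Taking the filling out of a delicate framework can make it fall in. Newborn pancreas does this during decellularization, probably because its matrix needs the cells for support, and work on its architecture calls for a brief EDC crosslink beforehand.

That collapse spoils an experiment only when the answer depends on shape. Collagen and laminin remain in the collapsed material, and your homogenizer will erase the layout anyway.

We will therefore use plain extraction, without crosslinking: acetone for 2 hours, 10 mM NaOH for about 20 minutes until transparent, and DNase I for 2 hours at 37°C, with water rinses after each. You can collect the material after three days of PBS washes.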